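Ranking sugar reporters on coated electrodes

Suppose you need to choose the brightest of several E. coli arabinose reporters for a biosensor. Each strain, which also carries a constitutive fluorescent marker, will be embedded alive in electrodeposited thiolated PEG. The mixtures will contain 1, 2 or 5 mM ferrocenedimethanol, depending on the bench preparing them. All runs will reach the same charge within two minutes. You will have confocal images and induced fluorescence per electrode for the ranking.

1. Standardize on 5 mM ferrocenedimethanol first. Brightness per electrode depends on cell loading, and 1–2 mM traps far fewer E. coli than 5 mM at equal charge. A good reporter could otherwise rank last because of its mixture.
2. Use one cell density and one delay before deposition. Thirty minutes of settling onto a bottom electrode increases the trapped-cell signal severalfold or more, which would also distort the ranking.
3. Test any lower concentration against 5 mM with your strains at equal charge. Rinse and compare confocal thickness and constitutive marker signal, because the charge record cannot show what stayed on the electrode.
4. Accept the lower concentration only if both measurements match. If it is much worse, add mediator. At 1 mM, using the full two minutes barely builds the cell-laden layer.
5. Set a common deposition time once entrapment is good, since time then controls thickness. At 5 mM, a minute yields approximately 60 µm.
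6. Induce and rank only gels with comparable cell loading. Remake sparse, low-mediator gels at 5 mM before discarding any reporter.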